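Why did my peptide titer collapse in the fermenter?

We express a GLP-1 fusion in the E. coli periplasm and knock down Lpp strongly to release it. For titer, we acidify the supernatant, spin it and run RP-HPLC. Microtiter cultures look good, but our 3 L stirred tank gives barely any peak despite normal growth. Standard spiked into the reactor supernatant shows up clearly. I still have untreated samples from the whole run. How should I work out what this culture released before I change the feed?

Leave the feed alone until you have run a gel. Strongly Lpp-depleted cells shed outer membrane vesicles, which probably enclose peptide and resist acid extraction, so your assay may be missing nearly everything. Your spike only tests free peptide, and microtiter samples can assay properly when reactor samples do not.

1. Use supernatant from which only the cells have been pelleted. Acid precipitation, filtration and ultracentrifugation may all remove vesicles.
2. Heat it in SDS sample buffer and load several dilutions on a Tricine gel, such as a 10–20% gradient. Give every gel a purified peptide dilution series, and include a preinduction sample to spot comigrating host proteins.
3. Stain with Coomassie and measure the intact band, leaving out degradation fragments. Use only lanes within the standards' linear range.
4. Divide micrograms in the band by microliters of original supernatant loaded to get g/L. For titer per liter of broth, multiply by the liquid volume fraction.
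5. Run HPLC on the same early, middle and late samples, and adopt it only if it agrees within replicate error throughout. If you see a clear band but little peak, report the gel estimate. Confirm an uncertain band by immunoblot or mass spectrometry.
6. Compare again whenever medium, scale or knockdown strength changes. Check any new extraction against the gel as well, since even urea cannot be assumed to open vesicles.

To explore the cause, blot supernatant for OmpA against a control without knockdown, and estimate lysis from extracellular DNA. High OmpA with little lysis suggests vesicles, which electron microscopy can confirm.

The evidence is limited to one fusion peptide in one host, and enclosure is inferred, so let your own comparison decide. Densitometry is also less precise than HPLC, and it counts enclosed product that your purification may not recover.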